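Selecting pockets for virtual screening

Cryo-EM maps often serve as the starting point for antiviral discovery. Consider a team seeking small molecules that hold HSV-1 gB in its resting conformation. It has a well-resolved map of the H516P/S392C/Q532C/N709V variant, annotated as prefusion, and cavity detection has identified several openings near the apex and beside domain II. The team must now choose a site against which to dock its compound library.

The receptor model must be replaced before any pocket is ranked. This variant is primed: its central helices have splayed and domain II has slipped by almost two helical turns. Its cavities may therefore be absent from resting gB. Central-helix prolines favor this intermediate because the closed trimer, like the postfusion one, requires straight helices.

Obtain a closed wild-type map instead. Produce residues 31–904 with a signal peptide and N-terminal tag in human suspension cells, and extract with DDM/CHS at pH 8. Most particles, around 80%, should be closed, although support for that estimate is narrow and each preparation should be counted. Use 3D subclassification to isolate trimers with tightly bundled, straight helices and a sealed apex. Repeat cavity detection on that model, favoring sites whose walls separate on priming.

For follow-up binding assays that require uniform material, proline-free S392C/A527C locks the closed state. It distorts the loop at 392, so dock against wild type. Priming is not proven to be an obligatory fusion step, and hits still need functional testing.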